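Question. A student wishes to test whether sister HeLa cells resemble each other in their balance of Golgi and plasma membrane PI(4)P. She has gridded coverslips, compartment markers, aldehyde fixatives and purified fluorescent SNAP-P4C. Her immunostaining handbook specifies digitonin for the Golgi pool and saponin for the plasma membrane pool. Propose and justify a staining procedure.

Model answer. The available advice was developed with a different class of reagent. A limit observed with one detector need not bind another, even when both recognise the same molecule. Following the handbook's antibody methods would give only one measured pool per coverslip, leaving no cell with a balance to compare with its sister's.

Recombinant P4C labels plasma membrane, Golgi and endosomes in one preparation, an empirical finding with no established explanation. She should fix for 20 minutes in prewarmed 4% paraformaldehyde and 0.2% glutaraldehyde, quench, and stain on ice for 45–60 minutes with 500 nM probe in 0.5% saponin and 5% BSA. After cold washes and post-fixation, she should divide each cell's background-subtracted Golgi intensity by its plasma membrane intensity, comparing sisters on this relative index because detection efficiency may differ between compartments.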